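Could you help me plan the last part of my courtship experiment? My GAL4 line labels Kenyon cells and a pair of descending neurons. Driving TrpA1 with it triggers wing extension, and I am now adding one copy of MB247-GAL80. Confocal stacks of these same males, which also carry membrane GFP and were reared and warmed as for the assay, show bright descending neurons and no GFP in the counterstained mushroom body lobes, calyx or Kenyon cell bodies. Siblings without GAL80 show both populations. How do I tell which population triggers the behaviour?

Run the ordinary subtraction experiment. That logic becomes unsafe when the removed cells are inferred from a promoter's reputation or an antibody map, since a strong driver can make more GAL4 than the available GAL80 can bind. Your stacks already show the outcome for the assay genotype, at its own dosage and temperature. Both cell bodies and projections have gone dark, so there is no reason to add more GAL80.

1. Test driver plus TrpA1 males with and without GAL80, along with driver-only and TrpA1-only controls.
2. Match their ages and housing, and film all groups at the baseline and activating temperatures.
3. Score the fraction of time spent extending a wing, blind to genotype, with each fly as one observation.
4. Compare the temperature-induced change between genotypes, and report confidence intervals.

If wing extension survives GAL80, attribute it to the descending pair. If it disappears, conclude that activation of the Kenyon cells is needed for the effect. A partial reduction suggests that both populations contribute.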